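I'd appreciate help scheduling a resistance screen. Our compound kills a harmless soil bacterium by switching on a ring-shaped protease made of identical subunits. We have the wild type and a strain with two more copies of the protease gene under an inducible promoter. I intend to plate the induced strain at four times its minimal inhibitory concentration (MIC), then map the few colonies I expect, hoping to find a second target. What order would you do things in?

Start with a pilot sized for the wild type's resistance frequency, because you may get many colonies. With acyldepsipeptides, which activate ClpP, Bacillus subtilis carrying two extra clpP copies yields resistant clones about as often as the single-copy strain, each with only one copy mutated. That is known for one engineered strain, so test yours directly.

Measure both strains' MICs, then plate independent cultures side by side at four times each strain's own value, keeping the added copies induced. Divide colonies by viable cells plated. If the frequencies are similar, the extra genes aren't screening out target mutants.

Next, compare protease levels with and without inducer and compound. In the Bacillus case, the drug induces the native gene so strongly that the added copies supply only a minor share. Judge your dosage from the treated samples.

Finally, sort isolates by MIC. Native-copy clpP mutants are highly resistant and added-copy mutants intermediate, so two classes can come from one target. Sequence every copy with its promoter in each class, and start mapping only after that.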